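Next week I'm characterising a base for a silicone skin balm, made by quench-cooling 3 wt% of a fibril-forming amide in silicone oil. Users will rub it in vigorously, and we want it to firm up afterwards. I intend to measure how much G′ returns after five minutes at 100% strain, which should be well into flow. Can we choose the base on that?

No, because such a gel can heal almost fully after flowing at 100%, yet regain only about a tenth of its measured G′ after prolonged 700% strain. Network destruction, wall slip, edge fracture and sample loss are all candidate reasons, with no clear front-runner.

Test fresh samples at 100% and at a severe strain, perhaps 700%, with identical timings. Report both as 100 × recovered G′ / initial G′. Recheck any large drop on roughened plates while watching the edge. Choose the base only after also measuring recovery following real rubbing.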